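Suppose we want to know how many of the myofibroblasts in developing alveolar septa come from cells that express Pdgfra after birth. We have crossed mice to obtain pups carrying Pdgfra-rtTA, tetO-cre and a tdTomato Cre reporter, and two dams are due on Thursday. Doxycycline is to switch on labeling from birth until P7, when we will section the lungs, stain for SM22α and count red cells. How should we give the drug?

Most of you would put doxycycline chow in the hopper on Thursday, because it works well during pregnancy. But newborns do not eat chow, and milk probably brings them too little drug. Cells that belong to the lineage stay dark, and you underestimate its contribution. Injecting the mother still leaves you relying on milk.

So inject the pups themselves. Keep the dams on ordinary food until delivery, to avoid labeling embryonic lineages. At P0, weigh each pup and give one intraperitoneal injection of doxycycline at 100 mg/kg. With 10 mg/mL in sterile saline, a 1.4 g pup gets 14 µL. Use a 30-gauge or finer needle and watch for leakage. Then feed the dams 625 mg/kg doxycycline chow from that day until P7. Your red cells will reflect driver expression across the whole week.

The advantage over chow alone is said to be large, but the evidence is thin, so check your first litter. Count the fraction of PDGFRα-positive cells that are red, and confirm that undosed pups of the same genotype have only rare red cells.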